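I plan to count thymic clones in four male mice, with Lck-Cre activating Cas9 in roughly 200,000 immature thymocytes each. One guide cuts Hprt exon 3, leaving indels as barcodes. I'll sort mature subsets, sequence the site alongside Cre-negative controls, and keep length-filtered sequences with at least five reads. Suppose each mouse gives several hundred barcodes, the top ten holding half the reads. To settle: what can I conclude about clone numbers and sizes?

The telling detail is a few hundred barcodes from roughly 200,000 cells. Cas9 repair at one site strongly favours a handful of small insertions and microhomology deletions, so unrelated thymocytes will repeatedly acquire identical sequences. Even if only a tenth are edited, an outcome with 5% probability arises independently about 1,000 times. Read thresholds and Cre-negative controls cannot separate those founders.

The genuine barcode count is therefore only a lower bound on clone number, probably a very loose one. The top ten probably reflect repair preferences and cannot be read as large clones. Their recurrence across mice would support this. Measuring clones requires a much more diverse label, such as indels paired with TCR sequences.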